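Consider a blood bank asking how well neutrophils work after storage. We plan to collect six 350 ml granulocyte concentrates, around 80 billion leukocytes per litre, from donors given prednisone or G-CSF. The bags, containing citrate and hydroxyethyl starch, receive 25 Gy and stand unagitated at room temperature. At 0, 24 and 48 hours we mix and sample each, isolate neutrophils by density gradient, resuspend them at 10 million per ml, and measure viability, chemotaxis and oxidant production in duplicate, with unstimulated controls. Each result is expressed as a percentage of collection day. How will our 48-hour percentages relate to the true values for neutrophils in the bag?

Citrate chelates calcium and restrains clumping, but offers little protection against acidification. Starch sediments red cells, encouraging packing in an unagitated bag. Irradiation at 25 Gy largely spares neutrophil function. Both donor drugs delay apoptosis, although G-CSF also mobilises immature, low-density cells. The bag limits gas exchange and retains lactate from 28 billion leukocytes, so substantial acidosis and glucose depletion are likely by 48 hours.

The gradient then selects as well as purifies. Swollen or degranulated neutrophils float with the discarded mononuclear layer, while clumped and lysed cells are lost. Resuspending at 10 million per ml hides these losses. A small or constant loss would hardly matter, but this one should grow with the damage being measured. For illustration, 80% function with half the original recovery could represent only 40% of the bag's starting activity. Fresh buffer also relieves acid inhibition, although transfusion would partly do the same.

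The 48-hour percentages will therefore probably overestimate the bag's true values, especially viability, with chemotaxis likely to decline even in recovered cells. Each sampling should include absolute neutrophil counts, viability and pH in unseparated concentrate, plus gradient recovery. Oxidant production can be checked by flow cytometry without separation, and function reported per bag as well as per recovered cell.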